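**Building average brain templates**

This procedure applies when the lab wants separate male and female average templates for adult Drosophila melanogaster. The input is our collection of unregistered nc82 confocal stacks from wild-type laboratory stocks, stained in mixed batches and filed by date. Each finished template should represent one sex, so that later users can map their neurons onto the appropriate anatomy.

Most people would first sort the stacks by the size of glomerulus DA1. That ignores the strongest evidence, which lies outside the traditional compartments, and any misassigned brain will blend the sexes in the average.

1. Keep only intact, evenly stained brains. Informed visual sexing is essentially 100% accurate on such material.
2. Study known males and females at matching depths, because the call depends on recognising relative size.
3. Inspect the ring surrounding the mushroom body peduncle, the arch above the central complex, and the lateral junction between them. These show male enlargement with greater statistical strength than DA1.
4. Add the pars intercerebralis at the dorsal midline, which is also larger in males, and consult DA1 for support. Accuracy from any single cue is not established.
5. If you are new to this, blindly score about 20 identically prepared, externally sexed brains of each sex to test your own calls. Proceed once all or nearly all are correct.
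6. Sort the raw stacks, since sexing needs no alignment, and then register and average each group separately.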